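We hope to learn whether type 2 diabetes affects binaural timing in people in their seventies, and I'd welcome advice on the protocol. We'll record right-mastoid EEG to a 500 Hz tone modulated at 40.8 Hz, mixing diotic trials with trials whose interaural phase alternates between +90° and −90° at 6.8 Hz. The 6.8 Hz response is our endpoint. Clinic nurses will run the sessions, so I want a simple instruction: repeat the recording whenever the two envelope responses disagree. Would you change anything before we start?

Yes, I would double the modulation rate. With your present stimulus, the alternating trials give a larger 40.8 Hz response on average than the diotic ones, so your nurses would be repeating good recordings. My own suspicion is that the sixth harmonic of the alternation response, which lands exactly on 40.8 Hz, supplies the extra amplitude. At 81.6 Hz, the conditions do not differ detectably.

Keep the alternation at 6.8 Hz, placing each change at an envelope minimum. Expect your endpoint to grow in amplitude, but don't shorten the sessions, as its signal-to-noise ratio does not measurably improve.

In a few practice sessions, verify that the 81.6 Hz peak is well above noise. Compare the conditions there and at 74.8 and 88.4 Hz, along with noise in nearby nonharmonic bins and artifact rejection rates. Keep those last two measures on the nurses' checklist, since two poor recordings can also agree.

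Write 81.6 Hz into the protocol, and have the nurses check noise and rejections before repeating anything.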